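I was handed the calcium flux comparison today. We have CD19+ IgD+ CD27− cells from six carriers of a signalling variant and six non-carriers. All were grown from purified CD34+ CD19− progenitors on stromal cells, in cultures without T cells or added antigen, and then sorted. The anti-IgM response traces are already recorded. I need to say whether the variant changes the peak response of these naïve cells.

Could memory cells explain a difference? In adult blood they can enter this gate unevenly between groups, and I would count receptor mutations, since repeating the stain cannot establish identity. Reports on the extent disagree, so any future blood sort will need its own check.

These cells, however, developed from progenitors in a dish, with no immune response to generate memory. I have no reason to sequence receptors or sacrifice yield to tighter gates. I'll calculate baseline-corrected peaks, average the replicates within each donor and compare genotypes as usual.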